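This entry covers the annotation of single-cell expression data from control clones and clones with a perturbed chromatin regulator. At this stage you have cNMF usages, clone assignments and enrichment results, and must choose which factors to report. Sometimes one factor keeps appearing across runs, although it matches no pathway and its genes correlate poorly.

Keep that factor until you have tested whether it measures transcriptional variability.

1. Measure similarity among its high-usage cells, because NMF can group cells expressing different genes.
2. Correlate usage with within-clone dispersion, because variability should spread clones out.
3. Compare both with factors refitted after shuffling each gene, because noise also yields factors. Require lower similarity and stronger dispersion correlation.
4. Recheck within depth-matched perturbed cells, because shallow sequencing mimics heterogeneity.
5. Seek independent support, such as ATAC entropy, because precedent is limited.
6. Judge replication by these behaviors, because the contributing genes can change.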